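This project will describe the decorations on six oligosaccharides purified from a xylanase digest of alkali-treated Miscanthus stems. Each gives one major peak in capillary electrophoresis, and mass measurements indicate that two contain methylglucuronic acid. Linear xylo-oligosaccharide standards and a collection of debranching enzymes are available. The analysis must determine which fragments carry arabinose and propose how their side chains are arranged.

Predictions will record each side chain's neighbours as well as its linkage and any cap. Linkage alone overpredicts cleavage, because arabinose or methylglucuronic acid on the next xylose can shield an arabinose from GH62 through a long incubation with ample enzyme. Since this has not been seen consistently across laboratories, we will begin by checking our enzymes against standards with separated and consecutive substitutions.

Each fragment will then be split among GH62, GH51 and no-enzyme tubes, with an isolated-arabinose substrate run as an activity control. Peak movement will be measured against the no-enzyme trace.

A response to both enzymes will suggest isolated arabinose. A response to GH51 only will suggest a decorated neighbour, which in the two acidic fragments may carry the uronic acid. No response will leave absent and capped arabinose as possibilities, and we will follow up with a cap-removing GH3 xylosidase, treating a negative result as inconclusive.

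Completely debranched products will be matched to the linear standards. All proposed arrangements will remain provisional until confirmed by NMR or tandem mass spectrometry.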